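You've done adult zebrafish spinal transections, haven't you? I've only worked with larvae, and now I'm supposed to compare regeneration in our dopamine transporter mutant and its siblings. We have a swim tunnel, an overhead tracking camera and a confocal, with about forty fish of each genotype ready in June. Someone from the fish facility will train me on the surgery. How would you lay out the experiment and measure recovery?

I haven't done surgery myself, but I'd use a standard six-week design, with swim tunnel endurance as the primary outcome and anatomy to show whether any difference reflects regeneration.

Per genotype, allocate about 22 fish to transection and repeated testing, 10 to histology at two weeks, and 8 to sham surgery. That leaves room for some deaths. Match age, sex and body length, code the fish, and mix genotypes within each surgery day. Practise on spare wild types until survival and completeness are consistent.

Under roughly 0.02 percent buffered tricaine, transect at a fixed landmark, usually midway between the brainstem and dorsal fin. Unlike larvae, adults need weeks to recover and careful nursing. House them individually in clean, shallow water at about 28 degrees, with analgesia agreed with your vet and food they can reach. Confirm paralysis behind the lesion on day 2 or 3, and exclude incomplete cuts by a preset rule.

Test before injury and at two, four and six weeks. After acclimation at low flow, raise the current in fixed steps, for example 2 cm/s each minute, and record time to exhaustion. Add five minutes of overhead tracking before the tunnel, at the same time of day. Baselines and shams matter here, because dopamine transporter mutants can show altered activity and bottom dwelling without injury. Analyse with a mixed model, comparing recovery between genotypes.

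At two and six weeks, stain for GFAP and acetylated tubulin, and measure the bridge relative to intact cord. At six weeks, also apply biocytin caudal to the lesion and count labelled brainstem neurons to measure long axon regrowth. If neurogenesis interests you, give the two-week group EdU and co-stain for HuC/D.

If the mutants won't swim reliably against flow at baseline, make tracing your primary outcome. Film tail beats either way, since fish can cover a surprising distance using their pectoral fins and front half.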